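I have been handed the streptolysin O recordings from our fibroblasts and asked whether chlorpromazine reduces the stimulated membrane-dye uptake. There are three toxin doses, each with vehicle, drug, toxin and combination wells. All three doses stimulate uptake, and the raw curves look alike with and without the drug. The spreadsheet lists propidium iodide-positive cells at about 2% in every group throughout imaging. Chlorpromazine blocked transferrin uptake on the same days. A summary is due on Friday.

When would I distrust a failed block? I would worry if the inhibitor and toxin together injured cells that tolerated either one. That can happen with chlorpromazine and pneumolysin in glia, although the evidence is slim. Leakage or repair might then supply enough signal to cover up inhibition.

That explanation requires extra damage in the combination wells. Mine sit at about 2%, just like the other groups, and they were scored during imaging. They are also comfortably below the working limit of about 5%. I have no reason to search for a lower dose or change drugs, so I can do the ordinary analysis.

First, I will keep all three doses, since each provides a stimulated signal that an inhibitor could reduce.

Second, I will calculate F(t)/F(0) for every trace to remove differences in starting brightness.

Third, I will divide the scaled toxin trace by the scaled vehicle trace, and the scaled combination trace by the scaled drug-only trace. This accounts for whatever chlorpromazine does to basal uptake.

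Fourth, I will integrate those ratios over the same interval and compare the areas within each experiment, dose by dose. I will include the uncertainty, so that readers can see how large a reduction we could have missed.

Fifth, I will put the transferrin result beside the comparison, because it shows that the drug was working on those days.

If the areas agree, as the raw curves suggest, Friday's summary will say that active chlorpromazine did not reduce stimulated membrane uptake in intact fibroblasts across the tested doses. That answers the question I was given. A broader claim of clathrin independence would need unrelated, validated perturbations to fail as well, and the entry route of streptolysin O itself would need its own measurement. I can start on the traces now.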